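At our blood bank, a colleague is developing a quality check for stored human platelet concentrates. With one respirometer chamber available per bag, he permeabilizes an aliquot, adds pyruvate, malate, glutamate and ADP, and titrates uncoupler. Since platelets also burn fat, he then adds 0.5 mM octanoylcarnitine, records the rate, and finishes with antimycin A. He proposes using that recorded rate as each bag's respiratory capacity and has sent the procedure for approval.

The reading must move earlier before this is approved. Although platelets oxidize fat, octanoylcarnitine at this dose can slow their uncoupled respiration on NADH-linked substrates. A sound bag could score poorly because of the test itself.

With a single chamber and capacity as the goal, he should drop that addition. Existing records can be recovered by taking the uncoupled plateau preceding it and subtracting antimycin-resistant consumption. He should label this NADH-linked capacity. Combined capacity also requires succinate and another uncoupler titration.

Should fat oxidation become a quality criterion, it belongs in a separate, coupled run. He would give ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c, and subtract the low-malate rate from the last. Continuing that run to obtain capacity is reasonable once a few paired runs without octanoylcarnitine validate it.

Little evidence exists on how large the suppression is, so he should not assume it stays constant during storage. He can check by injecting octanoylcarnitine or vehicle into uncoupled aliquots from fresh and older bags.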